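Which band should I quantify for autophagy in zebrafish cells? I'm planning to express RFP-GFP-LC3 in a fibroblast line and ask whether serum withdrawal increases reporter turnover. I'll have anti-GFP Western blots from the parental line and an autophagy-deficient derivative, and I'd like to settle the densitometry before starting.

A tandem reporter's fluorophores can stay joined after cleavage. In NH4Cl-treated Dictyostelium, RFP-GFP-ATG8a yields RFP-GFP without detectable free GFP, and ATG12 or ATG16 knockouts yield less. Your cells may differ, so look near both 54 and 26 kDa.

Compare your two lines at similar reporter expression, with and without NH4Cl. Lyse in hot SDS buffer and probe for GFP, RFP and a loading control. Score whichever fragment reproducibly rises with treatment, more in parental cells, although this won't prove lysosomal cleavage. If neither does, use imaging.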